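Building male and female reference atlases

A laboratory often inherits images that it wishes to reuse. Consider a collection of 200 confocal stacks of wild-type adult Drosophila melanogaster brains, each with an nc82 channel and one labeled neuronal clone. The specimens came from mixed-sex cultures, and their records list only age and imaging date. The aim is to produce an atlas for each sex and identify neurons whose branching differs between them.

Sort the brains by their protocerebral anatomy before averaging anything. In the unregistered nc82 slices, inspect the ring surrounding the mushroom body peduncle, the arch running above the central complex, and the lateral junction between them. Enlargement of these, together with the pars intercerebralis region on the dorsal midline, identifies a male. Keep the clone channel hidden so that branching cannot influence the decision.

Sorting by the familiar antennal lobe glomeruli uses a weaker signal. Each resulting error puts a brain in the wrong atlas, where it can make a male-specific branch appear to occur in females. The protocerebral regions are collectively around two-fifths larger in males, enough for an informed observer to approach perfect accuracy on good preparations.

Observers should learn the features from depth-matched slices of known sex and then pass a blind test on different specimens, since the visual evidence comes from a single laboratory. Set aside brains with dorsal damage or uneven staining. Once the remainder are assigned, register and average each group and compare the clones.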